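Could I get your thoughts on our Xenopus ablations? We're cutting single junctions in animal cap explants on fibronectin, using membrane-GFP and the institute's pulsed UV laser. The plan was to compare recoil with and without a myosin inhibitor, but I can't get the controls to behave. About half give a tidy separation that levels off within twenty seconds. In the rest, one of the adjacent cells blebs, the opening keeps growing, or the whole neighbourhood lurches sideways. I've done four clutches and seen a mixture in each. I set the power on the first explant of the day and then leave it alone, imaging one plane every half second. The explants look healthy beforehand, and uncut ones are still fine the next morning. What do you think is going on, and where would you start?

My best bet is excess laser dose. Blebbing and growing holes suggest wounded cells, while lurches suggest cavitation bubbles. Explants vary in height and pigmentation, so one setting can cut some junctions and blast others.

On a spare explant, find the lowest dose that severs about half the junctions, then go slightly higher. Keep depth consistent, avoid pigment, and check that the UV and imaging foci coincide. Use brightfield to catch bubbles and fluorescent dextran in the bath to reveal leaks. If wounding persists, try several weaker pulses or albino embryos.

If explants lurch without either sign, suspect poor attachment and allow another hour on fresh fibronectin.

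Set exclusion criteria before comparing initial recoil, ideally at five frames per second. Choose your inhibitor carefully too, as blue light inactivates ordinary blebbistatin.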